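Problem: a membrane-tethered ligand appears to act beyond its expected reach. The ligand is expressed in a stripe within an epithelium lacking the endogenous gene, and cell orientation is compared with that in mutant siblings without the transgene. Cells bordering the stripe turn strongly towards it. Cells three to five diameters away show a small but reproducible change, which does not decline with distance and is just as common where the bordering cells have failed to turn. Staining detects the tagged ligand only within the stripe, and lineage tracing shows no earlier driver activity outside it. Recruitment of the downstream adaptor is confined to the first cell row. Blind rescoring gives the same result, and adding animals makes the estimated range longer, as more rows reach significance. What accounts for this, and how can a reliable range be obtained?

The distant change is most likely a difference between the two groups unrelated to signalling from the stripe, and the demonstrated range is one cell row. A signal spreading from the stripe should weaken with distance, and a relay should depend on the bordering cells responding. Neither holds, and adaptor recruitment also stops at the first row.

The range grows because it is being defined by statistical significance. With more animals, any small constant offset becomes significant in more rows. Blind scoring cannot remove an offset that is really in the specimens.

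To measure the shift that occurs without signalling, drive the same transgene in animals lacking the ligand's receptor, if available, and confirm that bordering cells no longer turn. Give this control its own driver-only baseline, because ligand and receptor mutants may differ in orientation.

There are three plausible sources of an offset, in order of likelihood:

- The groups differ in genetic background or tissue shape. Siblings still differ in the transgene chromosome, which may alter the mutant's residual orientation bias. Compare driver-only and transgene-only mutants, and repeat with an independent insertion.
- The transgene leaks at levels below detection. Lineage tracing reports driver activity, so it would miss this. A shift without the driver that disappears with an inactive ligand at the same insertion site supports leakage, and calls for a tighter construct.
- The stripe changes the measurement frame. If it distorts the tissue or the reference axis, all angles can shift together. Remeasure against an independent anatomical landmark.

The quickest check is to score rows much farther away, say ten to fifteen cells, in the existing images. The same shift there indicates a tissue-wide offset.

For a reliable range, calculate a mean signed angle per row for each animal. At each position, take the experiment's shift from its baseline and subtract the receptor mutant's shift from its own. Count only excess turning towards the stripe, with the intervening rows also responding. This assumes similar nonspecific effects in both mutants, which may not hold, so check that the difference approaches zero far away. Fit a decaying response plus a constant offset. Define range as the distance at which the decaying part falls below a preset effect size, and obtain a confidence interval by bootstrapping whole animals. This estimate should settle as animals are added.

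If doubt remains, make small ligand-expressing clones at varied positions. A real distant response will point towards each clone wherever it lies, whereas background bias will stay aligned with the tissue.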